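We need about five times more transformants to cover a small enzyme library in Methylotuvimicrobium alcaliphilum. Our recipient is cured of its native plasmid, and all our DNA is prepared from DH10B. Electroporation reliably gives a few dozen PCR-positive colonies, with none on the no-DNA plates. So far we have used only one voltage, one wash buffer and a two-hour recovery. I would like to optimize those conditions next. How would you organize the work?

Start by comparing recovery times and voltages with a single batch of DNA, so that differences reflect the conditions. Pulse at your present voltage and at one setting on either side. Split each sample into antibiotic-free recoveries lasting two hours, overnight and a full day. Then compare wash buffers using the best combination.

Repeat the comparisons about three times, keeping your no-DNA control and including a known replicating vector from the same host. Express each yield as colonies / (micrograms of DNA × fraction plated), counting the split in that fraction. Cells can divide during long recoveries, so sequence some inserts to check that extra colonies represent extra library members. Pool several pulses if you still fall short.

Such tuning can be wasted when plasmid comes from a Dcm-deficient host, because that DNA may fail to transform this organism at all. DH10B has both Dam and Dcm, so you have no reason to change hosts. The native plasmid that can hinder IncP vectors is also already gone. Go ahead with your optimization.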